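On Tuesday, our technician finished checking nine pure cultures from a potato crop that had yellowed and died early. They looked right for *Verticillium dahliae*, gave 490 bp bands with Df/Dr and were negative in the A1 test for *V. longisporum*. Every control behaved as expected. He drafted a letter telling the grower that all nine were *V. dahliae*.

The letter should say "presumptive", because nothing here excludes *Gibellulopsis nigrescens*. That fungus lives on potato too, looks much the same, can produce the Df/Dr band and would also be A1-negative. He should sequence ITS from all nine with ITS1/ITS4, align and trim the reads alongside authenticated references for the ten *Verticillium* species and *G. nigrescens*, and build a bootstrapped tree rooted on the latter. Only cultures grouping with *V. dahliae* should keep the name. Wherever a clean sequence contradicts the band, the sequence decides.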